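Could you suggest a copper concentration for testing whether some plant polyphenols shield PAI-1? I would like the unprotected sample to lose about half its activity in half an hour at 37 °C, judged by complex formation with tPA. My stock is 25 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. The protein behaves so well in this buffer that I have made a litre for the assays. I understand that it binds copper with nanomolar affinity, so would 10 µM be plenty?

Run the copper step at 100 mM ammonium sulfate, and titrate around 150 µM copper. Save your present buffer for cold storage, because its salt suppresses inactivation and pushes the midpoint above 1000 µM. The nanomolar affinity belongs to a separate, apparently protective site and cannot set your dose.

Immediately before each run, add 8 µL of stock to 42 µL of 40 mM MOPS, 71 mM ammonium sulfate containing the copper, already corrected to pH 7.4. This gives about 4 µM protein, 50 mM MOPS and 100 mM salt. Include any salt from the polyphenol preparations in that sum.

Cover zero and 5–1000 µM final copper for 30 minutes at 37 °C. Add equimolar tPA, run a non-reducing gel, and divide each background-subtracted complex band by the incubated copper-free one. Read off 0.5 against log copper.

The 150 µM figure is only a starting estimate. Pilot both buffers to verify that dilution restores sensitivity, then confirm your dose after your usual time on ice.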